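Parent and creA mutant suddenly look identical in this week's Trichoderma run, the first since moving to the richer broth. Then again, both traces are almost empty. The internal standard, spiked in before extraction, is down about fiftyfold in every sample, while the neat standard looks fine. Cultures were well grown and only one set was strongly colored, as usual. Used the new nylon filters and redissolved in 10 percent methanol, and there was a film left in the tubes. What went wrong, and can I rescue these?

You most likely lost the compounds during sample preparation, and there is a good chance they are still in that film. The internal standard fell in every sample while the neat standard is fine, and the cultures differed in color as usual, so the matching traces say nothing about creA. Keep the tubes, filters and remaining broth.

There are three causes to consider, likeliest first:

- The extract did not redissolve. Ten percent methanol is too weak for many Trichoderma metabolites, and the extra residue from richer broth can trap them. Add pure methanol to the original tubes at your usual final volume, vortex, sonicate for 5 to 10 minutes and centrifuge at top speed for 10 minutes. Inject 1 to 2 microliters of supernatant unfiltered.
- The nylon bound the compounds. It readily retains phenolics and pigments, especially from mostly aqueous solutions, and a stained membrane is a giveaway. Rinse each saved filter with about 1 mL of methanol and analyze the rinse. In future, centrifuge or use PTFE after checking recovery.
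- The richer broth reduced extraction recovery or, if you use MS, suppressed ionization. For poor recovery, check the pH against your old broth and extract again. For suppression, dilute the sample or clean it up on a C18 cartridge.

Try one parent and one mutant tube first. If methanol brings back the standard and the color, treat the rest the same way. Alongside, inject standard in 10 percent methanol before and after nylon filtration to test the filters. If neither explains the loss, spike a finished extract just before injection. A weak signal means suppression, while a normal one puts the loss earlier, probably at extraction.

Rescued samples should be fine for a qualitative comparison, but the standard cannot correct a fiftyfold loss equally for every compound. For reliable numbers, extract retained broth or regrow, after checking recovery from spiked, uninoculated rich broth.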